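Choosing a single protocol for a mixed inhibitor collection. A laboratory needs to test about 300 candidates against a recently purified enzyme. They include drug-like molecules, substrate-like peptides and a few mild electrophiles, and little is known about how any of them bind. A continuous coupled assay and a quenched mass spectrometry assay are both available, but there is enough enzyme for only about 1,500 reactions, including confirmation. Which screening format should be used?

Use the quenched mass spectrometry assay, with a preincubation and substrate near Km. Direct detection avoids false hits from coupling enzymes or optical interference, while preincubation catches slow binders and electrophiles.

1. Spend about 150 reactions establishing Km, solvent tolerance and a quench time giving 10 to 20% conversion. Check that the enzyme survives preincubation, because otherwise stabilising compounds can look like activators. Shorten it or add cofactors last if necessary.
2. Screen in duplicate, using about 700 reactions including controls. Preincubate for 15 to 30 minutes with small molecules at 20 µM or peptides at 100 µM, then add substrate. Minimise thiols, which consume electrophiles, and quench with acid containing an internal standard.
3. Retest about 30 hits in duplicate with and without preincubation, using about 150 reactions, to reveal time dependence. Check ion suppression with enzyme-free product samples, and look for turnover of the peptides themselves.
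4. Run duplicate eight-point curves on the best 15 to 20, using about 350 reactions.
5. Reserve 150 for substrate competition, dilution tests of reversibility, and detergent checks for aggregation.

The coupled assay is the better primary screen if instrument time is limiting or the product ionises poorly. In that case, counterscreen against the coupling system alone, which costs no target enzyme, and confirm hits by mass spectrometry.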